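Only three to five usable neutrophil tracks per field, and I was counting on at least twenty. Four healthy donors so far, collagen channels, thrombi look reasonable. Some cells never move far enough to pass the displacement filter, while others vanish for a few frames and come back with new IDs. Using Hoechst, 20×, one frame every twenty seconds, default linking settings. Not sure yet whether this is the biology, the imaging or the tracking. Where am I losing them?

My best bet is the tracking. Broken tracks give short fragments that then fail the displacement filter, so you lose cells twice. Count neutrophils by eye in one movie and compare that with the detections and final tracks.

1. If they're detected but tracks fragment, adjust the linking. Start with a 10 µm linking distance and gap closing over three frames and 15 µm. Twenty seconds is fine for crawling cells.

2. If tracks disappear at filtering, replace the displacement cutoff with a minimum duration of about three minutes. Stationary cells are data, so report the motile fraction separately.

3. If visible cells go undetected, lower the threshold and use an 8 to 10 µm spot diameter so nuclear lobes count once. If they blur while climbing thrombi, take three to five planes 3 µm apart and project them.

4. If cells slow during recording, suspect Hoechst phototoxicity. Compare with a previously unilluminated field, then cut the exposure or switch to a far-red anti-CD66b label. Switching to buffer or stopping the pump can also slow them, probably because the attractant signal fades once thrombi stop growing, so keep whole blood flowing while you record.

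5. If there really are only a handful, recruitment is limiting. Try blood at about 100 s⁻¹ after building thrombi, wait another 10 to 15 minutes, and record more fields.

Check the new settings against ten hand-tracked cells, then rerun all four donors identically. You may already have your twenty tracks.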